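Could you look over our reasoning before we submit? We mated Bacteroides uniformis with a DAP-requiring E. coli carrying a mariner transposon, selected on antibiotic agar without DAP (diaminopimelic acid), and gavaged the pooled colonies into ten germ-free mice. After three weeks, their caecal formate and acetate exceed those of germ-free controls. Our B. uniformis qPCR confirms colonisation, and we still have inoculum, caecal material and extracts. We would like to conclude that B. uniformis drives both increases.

First exclude the E. coli donor. It can survive that selection, makes both acids, and would go unseen by your primers. Nobody can give you reliable odds, so test directly.

Culture the actual inoculum aerobically, with and without DAP. DAP-dependent growth suggests donor, and independent growth suggests an escapee or contaminant. Zero colonies from N cells gives a 95% upper limit of roughly 3/N. If it is positive, apply another counterselection and reassess purity and insertion diversity.

Above all, shotgun-sequence your extracts even if those plates are clean, including germ-free, blank and donor-spiked controls. E. coli qPCR is the minimum substitute. Verify hits with donor-specific markers and culture. Calculate each load as the genome-size-corrected bacterial read fraction times flow-cytometry cells per gram.

If only B. uniformis appears, claim monocolonisation and state your detection limit. If donor appears, report a mixed exposure with both loads, and repeat the comparison using pure wild type, whether or not the acids track donor abundance. Without testing, say "animals given the library" and acknowledge possible carryover.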